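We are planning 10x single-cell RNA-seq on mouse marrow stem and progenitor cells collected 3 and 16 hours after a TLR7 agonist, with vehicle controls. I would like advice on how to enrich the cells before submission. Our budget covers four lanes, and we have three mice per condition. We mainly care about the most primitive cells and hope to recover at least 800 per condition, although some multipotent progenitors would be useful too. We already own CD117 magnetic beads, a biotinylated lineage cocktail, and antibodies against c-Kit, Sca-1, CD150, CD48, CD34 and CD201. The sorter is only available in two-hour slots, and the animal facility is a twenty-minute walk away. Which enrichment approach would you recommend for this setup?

I would enrich with your CD117 beads, then sort Lin⁻ c-Kit⁺ CD150⁺ CD48⁻ cells. Stain for Sca-1 and CD201 but don't gate on either. TLR7-driven interferon induces Sca-1 on committed progenitors. CD201 falls on HSCs within hours of LPS, and if your agonist does the same, requiring it would discard the responding cells.

- Use one lane per treatment and time point, hashtagging the three mice to preserve replicates.
- Crush femurs, tibias and pelvises, keeping everything cold. Carry bones back intact, and allow about three hours before sorting.
- Collect all cells within that gate, then top up with the remaining Lin⁻ c-Kit⁺ CD48⁻ cells and some broader Lin⁻ c-Kit⁺ cells to about 15,000 per lane. This also samples HSCs whose markers have shifted.
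- Aim for at least 2,500 sorted HSCs per condition, since handling and capture can lose two thirds. The gate will include some progenitors, so collect extra and identify HSCs by their transcriptomes.
- Use a 100 micron nozzle and BSA-coated tubes, with EDTA-free collection buffer.
- Book one slot per time point, each with its vehicle control, and stagger injections so harvests fall at the same time of day.

Pilot one treated mouse at each time point alongside a control to check yield, sort time, Sca-1 and CD201 shifts, and c-Kit staining after the beads. If c-Kit dims enough that HSCs appear in the flow-through, use lineage depletion instead, which needs streptavidin or anti-biotin beads and a longer sort. Beads alone would leave HSCs too rare to reach 800.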